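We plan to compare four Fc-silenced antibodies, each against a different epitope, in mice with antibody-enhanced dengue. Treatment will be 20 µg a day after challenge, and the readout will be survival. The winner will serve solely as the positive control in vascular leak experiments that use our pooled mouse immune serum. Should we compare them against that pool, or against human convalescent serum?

You are picking a winner against one opponent, and such verdicts may not carry over to another. In dengue, an antibody can fail against mouse serum yet protect against human serum, probably because it has different antibodies to outcompete. That is why a search for patient treatments should include human serum before discarding anything.

For this to mislead you, however, the serum used in selection must differ from what the winner will face afterwards. Yours will face the very same pool. One of your losers might well protect against human serum, and it would still be useless as your control. Run the comparison with the mouse pool at its usual dose, and keep the antibody that protects most reliably.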